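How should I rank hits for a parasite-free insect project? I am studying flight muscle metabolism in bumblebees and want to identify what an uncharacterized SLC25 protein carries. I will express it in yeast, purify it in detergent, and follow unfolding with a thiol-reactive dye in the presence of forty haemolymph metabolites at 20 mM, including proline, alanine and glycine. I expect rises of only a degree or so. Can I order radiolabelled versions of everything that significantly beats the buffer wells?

Do one more round of melts before ordering. At 10 to 50 mM, glycine and alanine raise the melting temperature of mitochondrial carriers with unrelated substrates. If they do so by changing how the surrounding solvent interacts with the protein, no substrate site need be involved at all. A significance test against buffer establishes that a rise is real, but it cannot tell you that your carrier recognizes the compound. The most useful addition to your design is other proteins.

1. Obtain several purified family members whose substrates are known and unrelated to your hits. Phosphate, ADP/ATP and dicarboxylate carriers would suit amino acid hits.

2. Put them and the bee protein in the same buffer, detergent and lipid, and use the same dye protocol.

3. Test every hit, plus glycine, at 10 and 50 mM in triplicate on every protein. Give each protein its own wells without compound.

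4. Calculate the shift as the mean melting temperature with compound minus the mean for the same protein without it.

5. For each compound, compare the shifts across proteins at 10 mM, and again at 50 mM.

You are looking for a compound that singles out your protein, as choline stabilizes its own carrier while leaving those three unaffected. If the others move about as far as yours, general stabilization is the likely explanation. Weak binding remains possible, but that shift gives you no evidence of a substrate.

Avoid replacing the comparison with a one-degree threshold or a standard correction. Real substrates can give less than two degrees, and the background on your protein could differ from that on others.

Order label for compounds whose shift is unique to the bee carrier or clearly larger there, including alanine or glycine if they qualify. If none does, report no convincing candidate and screen more metabolites.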